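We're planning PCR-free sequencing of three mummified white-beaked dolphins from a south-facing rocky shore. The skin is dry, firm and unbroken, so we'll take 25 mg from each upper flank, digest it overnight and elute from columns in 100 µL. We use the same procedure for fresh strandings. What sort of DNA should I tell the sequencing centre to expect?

You are carrying a method over from fresh specimens to ones whose surfaces have spent a long time outdoors. Under those conditions, the amount of a substance and its state of repair can part company. Light and weather cut long molecules, yet the pieces remain extractable, and the material may look perfectly preserved.

On your animals, the upper flank has probably received the most exposure. I would expect a respectable concentration and good purity, but possibly much shorter fragments than you see from fresh strandings. Concentration is almost no guide to integrity, so a promise based on yield could be followed by rejection at the centre.

Before promising anything, add a second tissue. In mummified dolphins, frozen muscle can preserve longer DNA than skin or muscle stored in ethanol. Cut it deep from the back, below and behind the dorsal fin, and put it in a bag at −20 °C with no preservative. Expect anything from barely detectable DNA to about 100 ng/µL, with variation between replicates, and collect enough for several extractions. Below about 20 ng/µL, don't discard an extract on absorbance ratios alone.

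Other labs have had mixed outcomes, so run skin and muscle side by side on a gel or an automated analyser, and offer the centre whichever better meets its integrity requirement.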